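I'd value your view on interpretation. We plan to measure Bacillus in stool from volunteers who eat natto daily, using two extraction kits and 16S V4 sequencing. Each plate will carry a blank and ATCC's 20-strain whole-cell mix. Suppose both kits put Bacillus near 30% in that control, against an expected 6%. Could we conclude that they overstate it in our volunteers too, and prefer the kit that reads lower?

That inference lets a single manufactured sample speak for all your specimens. A control's discrepancy can be particular to the control, in which case it tells you little about the method elsewhere.

Roughly fivefold Bacillus inflation is something this ATCC product can show even with methods that recover another mock well. Why is unknown. You might therefore dismiss real Bacillus in your volunteers, and favour the kit that recovers it less well. Nor would agreement clear the kits, since they could share a bias.

You need a second, independent mock to decide. Extract Zymo's eight-bacterium cells, which also contain Bacillus, alongside ATCC in duplicate with both kits. If only ATCC is severely inflated by both, report it, but don't use it to rank kits or discount your stool values. If possible, check Bacillus by qPCR and try another lot.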